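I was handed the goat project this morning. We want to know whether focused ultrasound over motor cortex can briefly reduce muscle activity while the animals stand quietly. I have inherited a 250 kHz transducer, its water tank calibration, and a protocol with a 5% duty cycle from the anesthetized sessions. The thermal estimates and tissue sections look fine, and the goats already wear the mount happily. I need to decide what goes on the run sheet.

An exposure that leaves tissue intact under anesthesia can still disturb an animal that is awake. If my goats toss their heads, I will be recording that disturbance, so I cannot simply copy the inherited intensity. Their comfort with the mount tells me nothing about the beam, which crosses the scalp before being attenuated.

I will give each goat about ten seconds of sonication, turn it down after any reaction, and repeat until the goat stays settled. Sheep often need about a third of the anesthetized intensity, around 5 W/cm² in situ. That guidance is thin even for sheep, so my own tests must decide. I also need a goat skull transmission factor to multiply by our free-water intensity.

Each goat's final value goes on the sheet for both target and off-target runs, randomized with no-ultrasound runs and filmed. Then I will check that the dose still works by comparing rectified muscle activity on both sides with baseline in 30-second segments. I am looking for a small, reversible contralateral drop that the controls lack.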